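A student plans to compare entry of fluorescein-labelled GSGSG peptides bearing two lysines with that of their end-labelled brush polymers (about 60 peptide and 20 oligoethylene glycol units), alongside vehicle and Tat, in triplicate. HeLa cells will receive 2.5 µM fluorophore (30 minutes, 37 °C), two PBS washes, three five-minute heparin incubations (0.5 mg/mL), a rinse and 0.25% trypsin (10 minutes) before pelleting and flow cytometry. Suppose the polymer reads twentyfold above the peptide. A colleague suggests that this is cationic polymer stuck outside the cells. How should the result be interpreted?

Let's start with what the cytometer sees, which is all fluorescence on or in a cell. The colleague's idea is reasonable, because a polymer with roughly 120 lysines will grip surface glycosaminoglycans much harder than a peptide with two.

Now we follow the washes. Three heparin incubations compete for precisely that electrostatic binding, and ten minutes of trypsin then removes much of the surface protein and proteoglycan that could hold the remainder. For surface material to explain the whole difference, about 95% of the polymer signal would have to be outside after both treatments. Some residue is plausible, but that much is unlikely for a hydrophilic brush. Even if half were external, we would still have a tenfold difference.

We might also worry about fluorescein dimming in acidic endosomes, but that would tend to understate polymer uptake.

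So, provided the peptide signal is measurable above vehicle, we should read the result as substantially greater internalisation of the polymer, about twentyfold in fluorescence at matched fluorophore concentration. Each polymer label brings about 60 peptides, so this is not a comparison at equal peptide dose. Entry here includes endosomal uptake and does not establish delivery to the cytosol.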